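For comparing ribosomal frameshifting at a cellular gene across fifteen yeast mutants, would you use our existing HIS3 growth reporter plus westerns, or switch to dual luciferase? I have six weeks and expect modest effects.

I would switch to dual luciferase. HIS3 growth is nonlinear and confounded by mutant fitness, and westerns struggle with differences below twofold. Luciferase can usually resolve changes of 20 to 30 percent, and six weeks is enough if you order the inserts now.

Clone the frameshift site, including any stimulatory flanking sequence, between Renilla and firefly on a low-copy plasmid. A vector with 2A peptides flanking the insert helps keep it from distorting enzyme activity. Also build an in-frame control and a slippery-site mutant to define background. Efficiency is the test firefly/Renilla ratio divided by the in-frame ratio in the same strain.

Allow two weeks for cloning, one for transformation and a wild-type pilot, two for measurements and one for confirmation. Assay four to six independent transformants per strain at an OD600 of about 0.5 to 0.8 across three days. Include wild type on every plate, and correct for the fifteen comparisons with Dunnett's test on log ratios.

Inspect the raw Renilla values too, because mutants affecting nonsense-mediated decay or translation can shift ratios without changing frameshifting. Confirm the best two or three hits by western, and keep HIS3 with a 3-AT titration as your fallback if cloning stalls.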